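Sample in late winter when ranking hardiness by leaf fluorescence

Chlorophyll fluorescence of detached, frozen and thawed leaves predicts plant survival better when the leaves are collected in February than in December or January. Earlier samples mostly predict weakly or not at all, even after substantial frost. Sampling as soon as plants have hardened therefore risks discarding hardy lines and keeping tender ones. This happens in field-grown winter wheat and triticale, and it should concern you whenever a leaf test stands in for whole-plant winter survival.

One possible explanation is that natural freezing gradually acclimates the photosynthetic membranes until their tolerance matches that of the whole plant. Alternatively, the test freeze might injure early leaves too little to separate the lines.

Collect field leaves in late winter, around mid to late February in central Europe. Do not treat a few weeks of frost as the signal to start. Leaves hardened in a chamber above freezing may also fail to track survival.

A workable procedure is to bag ten visibly undamaged leaves per line with ice. Cool them in darkness from 0 to −18 °C at 1.5 °C per hour, hold for four hours, and rewarm at the same rate to 2 °C. Dark-adapt them for 30 minutes at room temperature, then record the fast fluorescence rise (OJIP).

Rank lines on trapping (TRo/CS), electron transport (ETo/CS) and active reaction center density (RC/CSo and RC/CSm). These are generally among the best late-winter predictors, although their advantage over Fv/Fm is usually small. Even in late winter, prediction is often only moderate, with correlations ranging from roughly 0.4 to 0.8.

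Across lines, these four indicators correlate negatively with dissipation (DIo/CS) in late winter, while earlier samples give positive or mixed signs. However, neither that pattern nor a positive correlation with electron transport per reaction center (ETo/RC) consistently identifies the more predictive runs, so do not accept or reject a run on these alone.

The late-winter advantage holds from year to year in a cold central European climate. For another climate or species, check it by including a few dozen lines that span a known range of hardiness. Sample them in early and late winter, and correlate their readings with known survival.

If the readings from one date rank those lines well enough for your purpose, screen the rest at that time of winter. If neither date does, select with whole-plant freezing and regrowth tests.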